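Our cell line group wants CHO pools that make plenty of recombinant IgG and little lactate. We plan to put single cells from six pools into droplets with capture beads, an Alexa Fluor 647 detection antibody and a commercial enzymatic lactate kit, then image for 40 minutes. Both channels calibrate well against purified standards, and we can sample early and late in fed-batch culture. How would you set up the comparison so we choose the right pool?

Establish that the dye survives when your live cells and the kit share a droplet. With a lactate kit present, a large and variable share of mouse B cells destroy Alexa Fluor 647, apparently by oxidation. The evidence extends only to that cell type, that dye and one kit, so CHO cells may be fine. Purified standards cannot settle it, because the effect needs cells.

1. Divide each pool between droplets containing only beads and probe and droplets containing the full mix. Include both culture ages, especially your most active cells. This comparison matters most.
2. Add a full-mix arm with about 10 mM N-acetylcysteine, supplied during a 30-minute preincubation and in the droplets. Never rank pools from this arm, as the scavenger may affect physiology and lactate detection.
3. Prepare cell-free, full-mix droplets spiked with lactate to see whether the reaction alone harms the dye. Empty droplets beside occupied ones will show photobleaching.
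4. Image at ten-minute intervals through all 40 minutes. Measure intensity, I, over the entire droplet, since dividing bead signal by droplet signal can disguise a decline in both.
5. Before deriving productivity, calculate each occupied droplet's percentage loss as 100 × (first I − lowest subsequent I) / first I.
6. Flag losses more than three standard deviations above the median for occupied, kit-free droplets. Review them for tracking or stitching errors, and see whether the scavenger restores the baseline flagged fraction.
7. List that fraction for each pool and age. Record the affected IgG as unmeasurable, because zeros would penalize cells that might be excellent producers.
8. Estimate selection bias by comparing secretor frequency and rates between unflagged cells and their kit-free counterparts.

If CHO cells behave like B cells, discarding faded droplets will preferentially remove high lactate producers, making a wasteful pool look like just the one you want. Should many fade, rank IgG output from the kit-free runs. If you switch dyes, put the replacement through the same live-cell test.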